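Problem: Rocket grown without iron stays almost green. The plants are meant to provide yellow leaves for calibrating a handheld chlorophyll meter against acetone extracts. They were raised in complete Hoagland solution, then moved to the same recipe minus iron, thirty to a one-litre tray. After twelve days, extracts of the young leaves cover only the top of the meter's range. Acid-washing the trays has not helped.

Thirty plants in a litre have only about 33 ml each, and thus little manganese and zinc. In Arabidopsis, these metals appear to deepen yellowing by entering through the uptake system that iron starvation induces, so crowded plants stay greener. Cleaner trays cannot correct that. Thin towards one plant per 400 ml, keep both metals at full Hoagland strength, and omit only iron. Rocket may respond differently, so first try several densities, each with iron-supplied controls, and choose by extracted chlorophyll. If yellowing remains weak, measure leaf manganese, zinc and iron.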